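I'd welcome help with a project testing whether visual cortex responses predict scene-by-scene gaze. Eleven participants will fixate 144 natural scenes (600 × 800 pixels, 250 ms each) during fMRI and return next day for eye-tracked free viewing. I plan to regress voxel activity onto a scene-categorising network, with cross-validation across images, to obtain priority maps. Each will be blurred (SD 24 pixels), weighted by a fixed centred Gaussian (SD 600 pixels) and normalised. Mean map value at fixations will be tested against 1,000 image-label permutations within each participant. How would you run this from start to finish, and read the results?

Visual cortex is retinotopic, and a network's convolutional layers also preserve spatial layout. A regression linking the two can therefore turn a voxel pattern into estimated feature maps, which you can average into a priority map. Brief presentations under fixation keep exploratory eye movements from generating that pattern.

First, preprocess the fMRI data, define visual regions independently and estimate each participant's response to each scene. Extract the network activations and fit a regularised mapping from voxels to those activations, keeping dimension reduction and tuning inside the training folds. Hold out all repeats of a scene together. For each held-out scene, average the predicted activations across channels, resize to 600 × 800, then blur, weight and z-score the map.

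Next, extract the free-viewing fixations, dropping the initial imposed one. Average map values at fixations within each scene, then across scenes. Shuffle which map goes with which scene's fixations 1,000 times per participant, and calculate p as one plus the number of null scores at least as large as the observed score, divided by 1,001. For the group result, test the eleven observed-minus-null differences and report their mean and confidence interval.

People tend to look centrally, so could the centred Gaussian manufacture success? It can raise the raw score, but every shuffled pairing has the same weighting and the same central fixations, so that benefit is also in the null. The weighting is gentle too, falling only to about 0.7 at the corners. It can stay as planned.

Scores reliably above the permutation null would mean that visual cortex responses carry scene-specific spatial information predicting where people look the next day. Scores near the null would mean this decoder found no prediction beyond general viewing tendencies, with the confidence interval showing how large an effect remains plausible.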